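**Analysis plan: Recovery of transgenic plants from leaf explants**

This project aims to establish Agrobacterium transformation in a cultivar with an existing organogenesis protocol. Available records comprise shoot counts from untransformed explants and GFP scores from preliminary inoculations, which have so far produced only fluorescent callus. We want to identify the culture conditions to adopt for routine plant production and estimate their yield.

**Rationale.** Media will be compared on inoculated explants under selection, because untransformed regeneration can badly overstate transgenic recovery. Auxin identity will be the main factor, since a dose series of an unsuitable auxin may fail throughout.

**Fixed conditions.** We will keep the established basal medium and explant type. Infection will begin at OD600 0.8 with 72 hours of co-cultivation, subject to durable fluorescence and limited necrosis.

**Treatments.** Benzyladenine at 1.5, 2.0, 2.5 and 3.0 mg/L will be crossed with either indole-3-acetic acid or indole-3-butyric acid at 0.1–0.5 mg/L. Steps of 0.1 will guard against missing a narrow optimum. The existing medium will be the reference. Assignments will remain unchanged from preculture through shoot formation.

**Sample size.** About 3/p explants give a 95% chance of at least one success at rate p. Assuming 2%, each treatment will receive 150, distributed over infection batches and at least four plates.

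**Culture.** Co-cultivated explants will be washed with timentin, then transferred every two weeks on 150 mg/L timentin and 50 mg/L kanamycin. Uninoculated controls must be suppressed. Two dark weeks will precede about four in light. Stunted buds will elongate on the explant for about five weeks in darkness, and shoots will be rooted under selection with 0.05 mg/L naphthaleneacetic acid.

**Primary outcome.** Media will be ranked by independent GFP-positive shoots divided by explants inoculated. If only callus appears, we will try a further auxin before strengthening infection.

**Confirmation.** Plants verified by transgene PCR, negative vir PCR and Southern blot will be reported separately from fluorescent buds. We anticipate substantial losses and a final yield of about 2% at best.

**Limits.** Low counts will distinguish auxins more reliably than neighboring doses. The ranges have slender support from one grapevine cultivar, so we will retest the leading medium and screen other unresponsive genotypes separately.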